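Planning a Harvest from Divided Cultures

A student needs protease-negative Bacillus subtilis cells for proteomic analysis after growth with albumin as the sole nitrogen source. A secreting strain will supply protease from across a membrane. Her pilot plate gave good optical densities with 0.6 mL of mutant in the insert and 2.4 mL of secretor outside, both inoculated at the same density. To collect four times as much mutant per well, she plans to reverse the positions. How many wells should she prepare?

The reversal puts four mutants in the shared liquid for every cell that makes protease. The pilot density therefore cannot be carried into the harvest calculation. Producers alone pay for digestion, and mutants probably drain the nutrients needed to make more producers. The larger compartment may yield almost nothing.

First, confirm that growth requires the enzyme. The mutant alone should fail to grow appreciably in this medium.

Second, calculate its starting share as f = DnVn/(DnVn + DpVp), with D for density, V for volume, and n and p for non-producers and producers. The pilot has f = 0.2, whereas the proposal has f = 0.8. As rough guides for Bacillus only, expect to lose a third of total yield at 0.1, most at 0.5, and nearly everything above 0.75. She should keep producers in the larger compartment.

Third, vary inoculum ratio and albumin concentration within that layout, following each mixture to its plateau. Initially allow nine days for static cultures at 30°C. This check matters because the Bacillus evidence is narrow and other laboratories' results are mixed. In some organisms, mixtures catch up with or exceed pure producers.

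Fourth, record total yield, mutant yield and mutant relative fitness, which is final fraction divided by initial fraction. A rising mutant share can accompany a shrinking harvest.

Fifth, investigate any failure. Producers facing cell-free medium distinguish suppression from dilution. The same pairings on glutamate should grow in about three days. Clear wells need not contain dead cells, since starved Bacillus sporulates.

Finally, multiply the mutant's plateau density under the chosen conditions by its recoverable volume. Divide the number of cells required by this harvest per well, and round up to obtain the number of wells.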